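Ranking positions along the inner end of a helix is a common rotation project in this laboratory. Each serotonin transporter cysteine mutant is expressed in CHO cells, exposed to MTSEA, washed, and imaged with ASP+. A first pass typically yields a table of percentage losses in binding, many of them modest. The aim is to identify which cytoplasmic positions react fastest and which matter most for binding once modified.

1. Establish reagent access before ranking anything. A modest loss can mean that few transporters reacted, since MTSEA does not reliably reach cytoplasmic sites even at millimolar concentrations.
2. Cross 0, 10, 15, 25 and 35 μg/mL digitonin with five-minute MTSEA treatments spanning 1 μM to 5 mM. Varying both separates inadequate permeabilization from inadequate reagent. Extend the detergent range if inhibition is still climbing.
3. Wash and image the plasma membrane with 10 μM ASP+, subtracting the signal left with 10 μM fluoxetine. Binding can survive permeabilization, whereas uptake collapses.
4. Express each value relative to reagent-free cells at matching digitonin, so that detergent damage is not counted as modification.
5. Select the least digitonin that gives maximal inhibition and leaves clear membrane binding. Some signal loss is acceptable, but extra detergent only endangers the readout.
6. Run the parent construct at that dose, because native cysteines may contribute.
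7. Rank the mutants under these conditions. Record a partial effect only where inhibition has plateaued with both detergent and reagent, since modification may otherwise be incomplete.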